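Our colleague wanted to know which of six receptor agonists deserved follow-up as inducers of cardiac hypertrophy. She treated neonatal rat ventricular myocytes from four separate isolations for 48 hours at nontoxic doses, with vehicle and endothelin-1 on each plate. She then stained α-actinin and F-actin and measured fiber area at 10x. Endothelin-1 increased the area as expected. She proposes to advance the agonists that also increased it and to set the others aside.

Her plan is reasonable, and she can rank the agonists from these images.

Fiber area becomes a poor guide in flat cultures of cardiomyocytes derived from human induced pluripotent stem cells. Those cells can raise NPPA or NPPB mRNA severalfold with little visible change, and even endothelin-1 may reduce their detected fiber area. With that material, a reviewer should ask for transcript measurements before accepting a negative result.

She used neonatal rat myocytes, however. In these cells, fiber area tracks hypertrophic gene expression, and her positive control moved in the expected direction. There is no reason to delay her shortlist by repeating every treatment for RNA.

She should average the replicate wells within each isolation and express each treatment relative to the vehicle from that isolation. The four isolations are her independent observations, and the analysis should allow for six comparisons against one control. She can then report each effect with its confidence interval and advance the agonists that give consistent increases. The others take lower priority at the doses tested.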